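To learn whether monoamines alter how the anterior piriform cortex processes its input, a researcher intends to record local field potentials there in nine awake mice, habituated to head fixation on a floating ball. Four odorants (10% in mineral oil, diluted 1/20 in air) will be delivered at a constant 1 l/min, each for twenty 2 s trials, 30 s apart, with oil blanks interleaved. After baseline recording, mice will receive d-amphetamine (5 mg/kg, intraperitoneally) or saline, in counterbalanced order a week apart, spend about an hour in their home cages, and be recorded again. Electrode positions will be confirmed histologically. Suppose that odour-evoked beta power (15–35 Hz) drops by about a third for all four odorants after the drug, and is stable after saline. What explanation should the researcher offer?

Let's follow the mouse. It smells eighty odour presentations, is injected, goes home and returns to the ball. Habituation and handling could lower beta, but the saline session includes both and is stable, so we can set them aside.

After 5 mg/kg of amphetamine, though, its hour is very different. Within about ten minutes it is running and sniffing persistently, perhaps with stereotypy, and it is still strongly affected when we record. Head fixation prevents neither behaviour. Our constant 1 l/min fixes what reaches the nostrils, but the mouse decides what it inhales.

Could that cost us a third of the power? We need only an 18% fall in amplitude. Breathing may shift from roughly 3–4 Hz to long bouts at 8–12 Hz, which changes receptor adaptation and the timing of bulbar output. Beta depends strongly on respiratory pattern and behavioural state, so this is ample, and it could affect all four odorants together. Saline does not reproduce it.

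Meanwhile, the drug also reaches the olfactory bulb. Since beta arises in the loop between bulb and cortex, even identical sniffs need not deliver identical cortical input.

We should report that systemic amphetamine reduces odour-evoked piriform beta, with altered sniffing and activity likely contributing. We cannot yet attribute this to altered cortical processing. To separate them, we would record respiration, ball movement and bulbar activity, and compare trials matched for sniffing, running and pre-odour power. Local piriform infusion, tested against fixed stimulation of the lateral olfactory tract, would address the cortical question directly.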